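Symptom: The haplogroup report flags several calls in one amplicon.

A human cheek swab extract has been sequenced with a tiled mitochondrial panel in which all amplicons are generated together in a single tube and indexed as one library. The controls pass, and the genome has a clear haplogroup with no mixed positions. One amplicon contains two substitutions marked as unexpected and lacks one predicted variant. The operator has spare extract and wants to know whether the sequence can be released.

**Assessment:** Treat this as a local question about variant calls. The same symptom is more serious when fragments are amplified in separate tubes or pools and combined later. Material from different people can then enter one assembly, and the flagged piece may be the only correct one. Those workflows require new amplifications of both the flagged and the apparently normal regions from the original extract.

In a single-tube panel, the amplicons travel together. Exchanging tubes would move the entire genome and could not substitute just one part. Confirming the flagged region is therefore sufficient.

**Action:**

1. Compare depth, base quality and strand balance at the three sites with the laboratory's normal acceptance limits. A poorly amplified target can give unreliable calls in an otherwise good run.

2. Check primer trimming. Retained primer bases can mask a true variant and make a predicted marker seem absent.

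3. Examine the alignment for a nearby insertion, deletion or repeat. One misplaced gap can produce several apparent substitutions. Realign and call again if needed.

4. Review unrelated samples run with this panel. Identical unexpected calls suggest an assay artifact.

5. If the flags remain, amplify the region from the spare extract with mitochondria-specific primers lying outside the panel's primer sites. Include a blank and sequence both strands.

6. Accept calls that reproduce cleanly. If the new sequence is clean but different, use it for the whole region and investigate the panel amplicon, including whether it captures a nuclear copy. Hold mixed results for further review.

7. Regenerate the consensus, check agreement with neighboring amplicons, and run the haplogroup report again.

**Release:** Issue the sequence once the three positions are resolved, noting how they were confirmed. Real private variants will still be flagged by the software. Their presence does not require repeating unflagged regions.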